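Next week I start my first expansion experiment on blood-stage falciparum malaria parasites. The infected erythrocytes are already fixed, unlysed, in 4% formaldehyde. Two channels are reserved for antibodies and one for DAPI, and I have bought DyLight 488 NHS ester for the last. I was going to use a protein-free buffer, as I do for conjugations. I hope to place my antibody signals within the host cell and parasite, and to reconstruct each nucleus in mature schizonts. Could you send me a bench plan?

Make up the NHS ester in PBS with 3% bovine serum albumin (BSA), because this choice determines whether you get outlines. Protein-free buffer is right for conjugations, but here it makes the dye favour dense structures such as centriolar plaques and rhoptries. Albumin in the staining mixture reveals the erythrocyte membrane, the parasite's plasma membrane and the nuclear envelope. An earlier albumin block cannot substitute for it.

Work in this order.

1. Anchor your fixed cells, embed them, denature and expand. Measure the linear expansion factor.
2. Shrink the gels back in PBS and give them 30 minutes in 3% BSA. Incubate with primaries, then wash.
3. Combine secondaries, DAPI and 10 µg/mL ester in 3% BSA/PBS. On your first run, also stain an offcut of the same gel using plain PBS.
4. Rock gently for 2.5 hours at room temperature under foil.
5. Give three 10-minute washes in PBS with Tween-20, and swell the gels again in water.
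6. Record stacks on an Airyscan or equivalent with 0.2–0.3 µm steps, putting the diluent in each filename.
7. Compare single planes before processing the remaining gels. The BSA sample should have clearer host, parasite and nuclear edges, whichever sample is brighter.
8. Compute DAPI minus NHS, which deepens the gaps between adjacent nuclei. Create surfaces by automatic thresholding, and look for joined nuclei, split nuclei or eroded interiors.
9. State volumes as expanded, or divide by your expansion factor cubed. They still describe DNA staining.

Support for this approach is limited to one dye, with no measured size of effect, which is why the offcut is worthwhile. Nobody knows why it works, so the outlines are not proof of lipid labelling. The subtraction applies to nuclei in segmented schizonts, and automated whole-cell segmentation would need separate testing.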